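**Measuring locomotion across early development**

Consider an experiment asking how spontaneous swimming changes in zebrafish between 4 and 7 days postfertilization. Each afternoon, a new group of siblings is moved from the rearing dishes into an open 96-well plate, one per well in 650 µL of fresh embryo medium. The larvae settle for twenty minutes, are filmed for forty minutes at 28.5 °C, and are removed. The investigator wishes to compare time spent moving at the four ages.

The customary arrangement is an uncovered plate, whose weakness is evaporation. When a fraction f of the water leaves, salt concentration rises by a factor of 1/(1 − f). In a plate occupied for days, daily replenishment therefore produces repeated rises and sudden falls in salinity. Such recordings are better run under optical adhesive film, which larvae of these ages tolerate, with bubble-containing wells omitted.

Here, however, each plate is occupied for only one hour. Although the experiment spans four days, every session begins with fresh medium, little water is lost, and nothing needs replenishing. Film would cost wells through trapped air while solving no problem.

Proceed with open wells. Fill them equally, bring the medium to temperature, and check the movement threshold against the video. Keep the settling period, lighting, and time of day constant. For each larva, divide time spent moving by the forty minutes observed, then compare these fractions across ages, repeating with independent clutches.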